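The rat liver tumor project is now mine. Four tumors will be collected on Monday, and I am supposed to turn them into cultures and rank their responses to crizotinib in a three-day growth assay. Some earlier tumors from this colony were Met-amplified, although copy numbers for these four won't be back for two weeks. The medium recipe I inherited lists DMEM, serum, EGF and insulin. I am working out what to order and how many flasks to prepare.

A growth assay can reveal inhibition only to the extent that untreated cells grow. Met amplification doesn't ensure that they will, because the receptor may still need HGF from neighboring stroma. Nothing in my recipe reliably stands in for that, so I could rank the most Met-dependent tumor last.

HGF goes on the order, then. With copy numbers pending, I'll divide each digest between plain medium and medium with 250 ng/mL HGF on Monday itself, making eight flasks. Waiting might let non-amplified cells take over. I'm borrowing from slim mouse evidence that other groups don't uniformly support, and these pairs will tell me whether it holds in rats.

I'll compare early passages with their tumors by Met qPCR, normalized to a reference gene and normal liver. Once stocks are frozen, I can reduce HGF as far as growth and amplification allow.

Every line, plus a non-amplified control, gets vehicle or 500 nM crizotinib in each medium. I'll rank by the loss of doublings, log2(final/starting), at matching HGF, and verify the response with phospho-Met. Any comparison with a stalled control gets marked uninterpretable.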